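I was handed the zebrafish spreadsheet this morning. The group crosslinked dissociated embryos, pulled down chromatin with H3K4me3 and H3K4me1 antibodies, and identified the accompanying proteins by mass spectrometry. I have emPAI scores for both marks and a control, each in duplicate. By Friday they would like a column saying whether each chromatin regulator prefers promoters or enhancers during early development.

My first instinct is to let the higher score decide. But each score reflects marks across everything a protein occupies, wherever its peaks lie. Polycomb spreads around weak promoters, where both marks can be similarly low, so I should expect near ties, with PRC2 slipping into the enhancer column. I'll record the ratios, flag all PRC1 and PRC2 orthologs by name, and read their enhancer calls as possible binding around repressed promoters. This expectation comes from mouse stem cells, so I need to check zebrafish ChIP-seq across whole domains and their flanks.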